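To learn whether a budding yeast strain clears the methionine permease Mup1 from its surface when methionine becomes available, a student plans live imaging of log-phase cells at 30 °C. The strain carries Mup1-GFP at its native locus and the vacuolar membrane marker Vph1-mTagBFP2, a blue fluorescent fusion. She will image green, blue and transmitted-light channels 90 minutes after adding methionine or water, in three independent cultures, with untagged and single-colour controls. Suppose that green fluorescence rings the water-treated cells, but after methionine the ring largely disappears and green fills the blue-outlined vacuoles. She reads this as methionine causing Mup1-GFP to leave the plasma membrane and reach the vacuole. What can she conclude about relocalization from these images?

The claim concerns where a tagged protein goes, so the first question is whether the vacuolar green signal really comes from Mup1-GFP. Yeast vacuoles can autofluoresce, and the blue marker could contribute to the green channel. The untagged and single-colour controls address both possibilities, and bleed-through from Vph1 would in any case trace the vacuolar rim without filling the lumen. That rim also identifies the compartment more securely than transmitted light alone could.

The ring might fade for reasons other than removal. Photobleaching is a poor explanation for an endpoint comparison in which water-treated cells keep their ring. Methionine can also repress new Mup1 synthesis, allowing growth to dilute the surface pool. However, 90 minutes allows roughly one doubling, so dilution would only about halve the average signal, and it would not fill vacuoles with green.

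A subtler alternative is that newly made Mup1-GFP travels directly from the Golgi to the vacuole. This could supply some of the luminal signal, but it cannot account for the loss of protein already at the surface. Surface loss and vacuolar gain together support her reading, which does not require every vacuolar molecule to have taken the same route.

The tag's behaviour on arrival also deserves thought. Acidity dims GFP, but that would hide delivery, and here the signal is visible. GFP also resists vacuolar proteases better than Mup1 does, so the lumen may contain mostly free GFP. That would matter for a claim about intact permease or degradation rate, but the released tag still marks where the fusion was delivered. Native-locus expression limits concern about overexpression, while the water control and three independent cultures tie a reproducible change to methionine.

None of these alternatives undermines the interpretation, and she should proceed as planned. If the images look as described, she can conclude that methionine causes Mup1-GFP to be largely cleared from the plasma membrane and delivered to the vacuole within 90 minutes.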